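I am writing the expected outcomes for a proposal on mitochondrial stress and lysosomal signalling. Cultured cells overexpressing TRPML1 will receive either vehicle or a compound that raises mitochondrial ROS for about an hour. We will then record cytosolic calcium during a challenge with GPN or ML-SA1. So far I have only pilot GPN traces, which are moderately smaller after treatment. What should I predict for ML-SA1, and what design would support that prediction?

Predict a larger ML-SA1 peak alongside the smaller GPN response. Expecting both to fall treats them as two gauges of the same store. GPN roughly reports content, whereas the agonist peak reflects how far release through TRPML1 outpaces clearance.

That release is approximately proportional to channel number times open probability times driving force. Sustained ROS exposure raises open probability, partly draining lysosomes while making them more responsive. As an arithmetic example, twice the opening with three quarters of the driving force gives 1.5 times the flux. Overexpression does not automatically make content the limiting factor.

Propose three stages:

1. Titrate ML-SA1 below saturation, then test each probe on its own sister coverslips in Ca²⁺-free solution containing 1 mM EGTA.
2. Calculate treated/vehicle ratios from baseline-subtracted peaks. Interpret reduced GPN with increased ML-SA1 as evidence suggesting sensitization and continuing leak.
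3. Look for increased basal current by whole-endolysosome patch clamp, which fixes luminal composition.

State that the leak is inferred, and that enhancement may vanish if treatment nearly empties the stores.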